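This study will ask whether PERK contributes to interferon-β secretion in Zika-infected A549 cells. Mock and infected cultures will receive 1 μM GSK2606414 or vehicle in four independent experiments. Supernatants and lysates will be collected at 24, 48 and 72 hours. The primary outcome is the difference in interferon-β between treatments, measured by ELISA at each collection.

Before attributing any difference, we will immunoblot PERK with phosphorylated and total IRE1α at each collection, comparing log phospho/total ratios by paired test. On limited evidence, we anticipate that the drug will spare IRE1α at 24 hours and partially reduce its phosphorylation thereafter, making early validation insufficient. ATF4 and spliced XBP1 will not serve as late controls because they wane despite continued sensor phosphorylation. Where IRE1α changes, we will titrate without presuming that a selective dose exists. Failing one, we will report both sensors as affected and test attribution by PERK depletion.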